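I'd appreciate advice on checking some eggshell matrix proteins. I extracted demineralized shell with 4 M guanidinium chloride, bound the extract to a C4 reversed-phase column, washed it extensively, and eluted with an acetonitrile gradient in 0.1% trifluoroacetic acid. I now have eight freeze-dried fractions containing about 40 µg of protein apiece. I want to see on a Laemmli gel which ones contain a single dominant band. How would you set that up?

Dissolve the dried fractions directly in 1× reducing Laemmli buffer and run a standard gel. Your column wash already removed the guanidinium, which passes through C4 while the proteins stay bound.

It causes trouble when it remains in the loaded sample, where it precipitates dodecyl sulfate. Your crude extract would therefore have needed adjustment to about 3 M, with a well flush and buffer change once precipitate had formed and dye had entered the stacker at 80 V. These fractions need none of that.

Use 40 µL of buffer per tube and mix thoroughly. If leftover acid turns the dye yellow, add 1 M Tris base in tiny portions until it is blue again. Heat for five minutes at 95 °C, spin, and load 5 to 10 µL alongside size markers. Run uninterrupted at your usual voltage until the front nears the bottom, then stain with Coomassie. Look for lanes with one strong band, and rerun promising fractions at a heavier load to reveal minor components.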